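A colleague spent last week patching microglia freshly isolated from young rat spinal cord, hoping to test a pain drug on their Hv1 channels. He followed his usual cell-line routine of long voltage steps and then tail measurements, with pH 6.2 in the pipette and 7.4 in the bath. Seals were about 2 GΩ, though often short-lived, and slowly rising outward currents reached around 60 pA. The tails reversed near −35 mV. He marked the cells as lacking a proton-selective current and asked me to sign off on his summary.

The current is only 60 pA, and a 2 GΩ seal passes about 35 pA near the expected reversal of −70 mV. The tails are therefore tiny beside the leak, and even a modest uncorrected remainder moves their apparent reversal toward zero. His reading cannot exclude Hv1. I would ask him to repeat the work without requiring a reversal potential or a large current at moderate voltages.

He can keep his pH values, using strong buffering and impermeant ions. He should hold at −80 mV and apply a two-second ramp from −60 to +150 mV every 10–15 seconds. This activates the channels strongly with little time at extreme voltages.

Every sweep needs its own leak correction. After checking that the stretch from −60 to −30 mV is linear and below threshold, he should fit I = aV + b there and subtract it from the entire trace. The measurement is the corrected current near +145 mV, averaged over two or three steady sweeps.

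Identity comes from changing the bath to pH 6.4, 6.2 and 5.7 and back. The current should shrink and recover, with threshold climbing roughly 40 mV per unit from around −15 mV. He should accept cells showing that reversible response, steady leak and baseline, and signal well above subtraction error, with limits set from pilot noise and drift.

Back at pH 7.4, he can apply the drug and compare plateau I(drug)/I(baseline) with time-matched vehicle. Last comes 200 µM ClGBI, which washes out slowly and should remove roughly 75%. That response alone would not prove identity.

Transfected cells can supply reversal measurements and reveal whether the drug changes internal pH, although this is indirect support. Altered gating can also mimic block during ramps. Finally, the protocol rests on one mouse tumor model and its gentleness is unquantified, so he should watch seal survival in his microglia.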